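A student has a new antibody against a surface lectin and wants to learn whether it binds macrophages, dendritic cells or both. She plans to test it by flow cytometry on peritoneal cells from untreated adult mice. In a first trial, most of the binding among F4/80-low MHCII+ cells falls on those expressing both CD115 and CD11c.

**Does this establish that the antibody binds macrophages?**

No. That subset mixes monocyte-derived macrophages with apparent dendritic cells, so CD115 cannot identify the binders.

**What should she add?**

She should surface-stain cold, fix, permeabilize and stain RELMα, thresholding with a fluorescence-minus-one control. CD64 and CD206 cannot adequately separate these cells.

**How should she read the result?**

Within the subset, she should measure binding separately on RELMα+ cells, counted as macrophages, and RELMα− cells, counted as dendritic cells. The latter assignment has limited support, which she could check by testing Flt3L dependence.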